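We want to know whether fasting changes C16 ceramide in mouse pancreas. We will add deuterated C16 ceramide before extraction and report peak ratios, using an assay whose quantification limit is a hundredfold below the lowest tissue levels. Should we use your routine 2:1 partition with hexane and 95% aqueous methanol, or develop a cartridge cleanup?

Use of a single recovered fraction always makes us ask what stayed behind, since selective retention can pass for scarcity. Washes from fibre-damaged lungs, for example, can understate inflammation, possibly because congestion traps the cells. Our partition certainly leaves ceramide in the hexane: 5% water more than halves the signal obtainable with anhydrous methanol.

That would mislead you only if it changed your ratio or pushed the peaks below quantification. Your labelled standard enters first and partitions with the natural compound, so the loss cancels, and you have sensitivity to spare.

Choose the routine partition. Send the spiked, dried extracts, and we will process them unchanged and report ratios for both groups.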